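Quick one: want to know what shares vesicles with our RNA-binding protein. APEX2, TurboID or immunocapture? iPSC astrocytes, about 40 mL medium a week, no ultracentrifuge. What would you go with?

I'd go with TurboID. With only 40 mL a week, it helps that labelling accumulates while vesicles form and that you can freeze and pool harvests. It reports your protein's neighbours, including those met before packaging, rather than everything in the same vesicle.

1. Check that your protein is in vesicles first. Concentrate the medium on a 100 kDa filter, run a size exclusion column, and test protease protection with and without detergent, since RNA-binding proteins are often secreted outside vesicles.
2. Express the fusion at a low level, with cytosolic TurboID as the control, and confirm it is still secreted.
3. Add 50 µM biotin during a 24 to 48 hour collection, then purify as above, which also removes most free biotin.
4. Lyse, capture on streptavidin and blot a pilot before committing to triplicate low-input mass spectrometry. Expect to pool a few weeks of medium per replicate, stored at -80 °C.

Immunocapture is better if your protein is exposed on the vesicle surface, because it recovers whole vesicles without engineering. If it is inside, CD63 or CD81 capture only tells you which population carries it, although that is a useful fallback. Choose APEX2 if you need labelling confined to already secreted vesicles and can scale up. In that case, concentrate and polymer-precipitate the vesicles first and label the intact pellet, since labelling in the culture medium can leave them blank.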